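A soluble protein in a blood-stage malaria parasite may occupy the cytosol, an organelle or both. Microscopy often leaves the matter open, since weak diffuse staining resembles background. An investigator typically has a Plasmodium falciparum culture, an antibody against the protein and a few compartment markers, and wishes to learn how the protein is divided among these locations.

Expose synchronized trophozoites (30–34 h, normal-sodium medium) to 0, 100 nM and 1 µM KAE609 for 2 h, then extract with 0.05% saponin proven to release aldolase drug-dependently. Interpret the 1 µM pellet relative to vehicle. Doses chosen from growth inhibition or aldolase loss can make cytosolic proteins appear organellar, since an enzyme partly retained at 100 nM may disappear at 1 µM while mitochondrial and apicoplast signals remain. Persistent aldolase calls for checking stage and detergent before dose. The evidence covers only one enzyme, so confirm complete release of your target's cytosolic version.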